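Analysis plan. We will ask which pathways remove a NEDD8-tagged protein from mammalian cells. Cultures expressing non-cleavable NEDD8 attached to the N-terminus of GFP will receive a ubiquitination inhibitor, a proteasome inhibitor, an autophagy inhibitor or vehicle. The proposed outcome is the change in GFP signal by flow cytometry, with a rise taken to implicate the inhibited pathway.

The construct will carry the eight-residue spacer SIINFEKL between NEDD8 and GFP. In mouse EL4 cells, a direct fusion is dim for its abundance, so flow understates accumulation under proteasome inhibitors and misses it under 3-MA. In those cells, the spacer enlarges the fluorescence response to MLN7243 while degradation stays rapid.

Before the main experiment, we will calibrate the readout in our own line:

1. Treat the reporter and a known fluorescent, destabilized GFP whose degradation requires ubiquitination with 10 µM MLN7243 or DMSO for 3 h.
2. Divide each sample between flow and a linear-range GFP blot.
3. For each construct, divide fluorescence gained by intact protein gained.

Flow will be the primary outcome if intact fusion accumulates and the ratios are similar. A severalfold lower reporter ratio, or mostly cleaved protein, will move the analysis to blots while we redesign the junction.

Because the spacer's benefit has not been established for proteasome or autophagy inhibition, we will score an inhibitor as negative only when its blot also shows no accumulation.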